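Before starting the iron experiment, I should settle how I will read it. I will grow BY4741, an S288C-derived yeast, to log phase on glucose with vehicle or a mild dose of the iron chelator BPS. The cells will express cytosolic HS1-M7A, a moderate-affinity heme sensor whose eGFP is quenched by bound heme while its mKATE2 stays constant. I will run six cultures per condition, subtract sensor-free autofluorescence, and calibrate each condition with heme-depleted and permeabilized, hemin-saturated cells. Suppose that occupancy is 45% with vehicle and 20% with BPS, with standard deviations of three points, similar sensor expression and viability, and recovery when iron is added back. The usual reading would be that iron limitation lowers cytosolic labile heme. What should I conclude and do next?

The occupancy you write down comes from a green-to-red ratio placed between an empty and a saturated endpoint. For it to fall without labile heme falling, BPS would have to change the background, the fluorophores, the amount of sensor or the way it binds.

Background is plausible at first, because iron-starved cells can accumulate fluorescent porphyrins, but you subtract sensor-free cells and calibrate within each condition. That calibration also covers a lasting change in fluorophore maturation or brightness. A shift in cytosolic pH could escape the permeabilized endpoint, but acidification, the likelier response to stress, would dim eGFP and mimic more heme. There is also little reason to expect a large shift in mildly treated cells growing on glucose.

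Could extra sensor be spreading the same heme over more binding sites? Expression is similar, so that fails, and similar viability argues against a population of leaky, dying cells. Both occupancies sit comfortably inside the responsive range, and a 25-point gap is far beyond the scatter of six cultures. An effect of BPS unrelated to chelation is hard to square with recovery on adding iron. Competition from a metal-free or zinc porphyrin is conceivable, but nothing here points to it, and reduced heme synthesis explains the result more simply.

Then there is the strain. I know, as background, that S288C derivatives carry a defective HAP1 allele. That would matter if you were inferring heme from Hap1-dependent transcription, but this sensor binds heme directly, so your measurement doesn't pass through that step.

None of these gives me a good reason to resist the usual reading. With those results, I would conclude with good confidence that mild iron limitation reversibly lowers the cytosolic labile heme available to the sensor in BY4741. Simple equilibrium binding would put the drop at roughly threefold, although occupancy is the firmer figure to report, and it does not measure total cellular heme. Run the experiment as designed, and if the numbers come out this way, move on to the biological question that prompted it.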